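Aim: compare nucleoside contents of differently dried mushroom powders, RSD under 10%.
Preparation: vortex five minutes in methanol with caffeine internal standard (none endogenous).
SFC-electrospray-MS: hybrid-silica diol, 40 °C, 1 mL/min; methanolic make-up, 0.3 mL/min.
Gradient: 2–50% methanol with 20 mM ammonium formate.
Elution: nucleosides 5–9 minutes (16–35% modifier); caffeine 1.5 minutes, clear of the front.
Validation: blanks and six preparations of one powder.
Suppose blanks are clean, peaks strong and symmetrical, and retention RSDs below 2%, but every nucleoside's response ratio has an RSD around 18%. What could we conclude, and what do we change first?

The nucleosides begin inside powder particles, whereas caffeine begins in solution. Five minutes in methanol may extract these polar compounds incompletely, and caffeine cannot correct for what stays behind. Uneven extraction or subsampling is therefore possible. Enzymatic conversion is less likely in methanol, and would tend to affect individual nucleosides differently.

Once dissolved, analytes and standard share a vial and an injection, so evaporation and injected volume should largely cancel. On the column, symmetrical peaks and steady retention argue against serious adsorption or poor gradient delivery. Clean blanks and strong signals make carryover and integration noise unlikely.

What happens after the column? Carbon dioxide expands and cools, and the remaining liquid must carry each compound into the spray. Caffeine arrives with little modifier or ammonium formate, while the nucleosides arrive with much more of both. The make-up flow should prevent outright precipitation, but it does not equalise those conditions. Being clear of the front also does not keep caffeine clear of early-eluting mushroom lipids that could suppress its ionisation.

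Finally, every nucleoside area is divided by that one caffeine area. If caffeine fluctuates independently, it adds the same scatter to every ratio, even when the nucleosides are measured well. Similar RSDs across compounds of different solubility make this my leading suspect, although a shared extraction error could look the same.

So far, we could conclude only that the method misses its precision target despite sound chromatography. Six separate preparations combine extraction and detection errors, so lengthening the extraction now would be a guess.

Before changing anything at the bench, compare the raw areas in the six existing runs. If nucleoside areas are appreciably steadier than their ratios, replace caffeine first, using isotope-labelled nucleosides that elute with the analytes. If the nucleoside areas are themselves scattered, inject one extract six times. Tight ratios there would make finer grinding and longer, partly aqueous extraction the first change, while continued scatter would point back to detection and the co-eluting standards.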